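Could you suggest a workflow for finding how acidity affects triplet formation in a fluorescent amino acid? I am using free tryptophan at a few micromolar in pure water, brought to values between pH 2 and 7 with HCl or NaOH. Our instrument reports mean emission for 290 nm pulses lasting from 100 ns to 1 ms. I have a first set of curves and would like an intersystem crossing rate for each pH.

The natural first move is to fit each curve with decaying dark-state terms, but your acidic samples would then show too little triplet, or none. Without buffer, their emission climbs between about 0.5 and 10 µs, covering the triplet's fall. Excitation probably converts dim cations to brighter zwitterions, which are slow to re-equilibrate.

Remake the whole series in 40 mM Tris, setting each pH afterwards. This matters more than any fitting choice. Tris has almost no buffering capacity at pH 2, yet it evidently speeds proton exchange enough to make the climb negligible. Keep it at intermediate pH too, where a weaker rise of uncertain origin occurs.

Next, compare 0, 10, 20, 30 and 40 mM at your lowest pH and strongest illumination. The last curves should overlap.

Then collect several irradiances at 1% duty cycle and fit them together with triplet, radical and slower dark states. Below saturation, divide the triplet build-up rate by the excitation rate and fluorescence lifetime to obtain the crossing rate. Use each sample's own lifetime, which approaches 1 ns in acid and 3 ns at neutrality.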